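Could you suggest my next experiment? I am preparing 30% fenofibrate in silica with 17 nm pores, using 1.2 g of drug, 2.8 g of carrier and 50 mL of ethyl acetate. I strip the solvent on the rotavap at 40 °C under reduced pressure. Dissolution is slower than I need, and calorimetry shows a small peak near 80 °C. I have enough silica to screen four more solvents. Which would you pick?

Keep ethyl acetate and raise the evaporation temperature, which can matter more than the solvent. Your peak suggests crystals outside the pores, probably formed because the cool solution saturated before the drug was adsorbed.

Rotate the same mixture at about 50 rpm, vented to atmospheric pressure, and let it boil at 77 °C until no liquid is visible. Only then dry below 10 mbar for 30 minutes and check residual solvent. Heating the bath under vacuum will not do, because pressure sets the boiling temperature. Repeat calorimetry and dissolution before considering a lower loading.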